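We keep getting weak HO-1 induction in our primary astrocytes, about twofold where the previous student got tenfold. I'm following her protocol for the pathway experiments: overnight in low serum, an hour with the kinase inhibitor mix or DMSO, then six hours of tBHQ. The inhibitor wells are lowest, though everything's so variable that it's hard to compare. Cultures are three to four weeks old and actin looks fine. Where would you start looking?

I'd start with the tBHQ, which oxidises in solution, and then check whether your untreated cells already have high HO-1. Weak induction in the DMSO wells means the inhibitors aren't the main problem.

- Old or discoloured tBHQ gives unpredictable responses. Make fresh stock in DMSO, ideally from new powder, and dilute it just before use.
- A raised baseline shrinks the fold change. Low serum, rough medium changes and a different serum lot can all contribute, so compare her starvation with your normal medium, and add drugs without replacing the medium.
- The cultures may differ from hers. Match age, passage and confluence, and stain for GFAP and Iba1, since microglia can contribute substantial HO-1. Shake them off if necessary.
- Six hours is fairly early for HO-1 protein, so a slightly slower response can look much weaker.

To separate these, drop the inhibitors for one run. Compare old and fresh tBHQ at her dose, in low and normal serum, at 6 and 16 hours. Include 5 µM sulforaphane as a positive control, and her old lysates if any survive. Strong vehicle bands point to the baseline, while a response to sulforaphane alone points to tBHQ, which I'd then titrate from 10 to 50 µM.

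If everything stays weak, measure Hmox1 mRNA at four to six hours. Good induction there implicates the blot, and poor induction calls for a fresh prep.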